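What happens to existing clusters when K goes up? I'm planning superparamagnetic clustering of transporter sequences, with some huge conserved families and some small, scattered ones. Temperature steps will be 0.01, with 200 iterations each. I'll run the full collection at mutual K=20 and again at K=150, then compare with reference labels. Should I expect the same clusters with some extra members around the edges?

Best answer: That picture assumes a more permissive rule acts only on whatever the strict rule left out. In a fresh run, though, everything gets a longer list of possible partners. Groups that used to separate cleanly can then separate badly, probably because links now run across their borders.

So some transporters that were right at K=20 are likely to be wrong at 150, and some may drop out altogether. A single overall score would make this look like the price of including the scattered families.

In fact, the old members can contribute most of the extra errors while the arrivals are mostly correct. Support for that breakdown is limited, so calculate yours: the error change equals the change among shared sequences, plus errors among those gained, minus former errors among those lost. For growth that preserves earlier work, climb through K=2, 6, 20, 64 and 150. At each step, lock the clusters that melt without dividing, collapse each to its most central sequence, and cluster those alongside whatever is still unplaced.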